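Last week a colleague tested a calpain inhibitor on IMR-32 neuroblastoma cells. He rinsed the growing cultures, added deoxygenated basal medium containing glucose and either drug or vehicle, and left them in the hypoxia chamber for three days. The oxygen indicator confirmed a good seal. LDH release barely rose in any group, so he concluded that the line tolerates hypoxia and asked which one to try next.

His medium change may have created that tolerance. Without serum, cells probably translate less and can meet their ATP needs through glycolysis. He should repeat with 10% serum throughout, subtracting its LDH using cell-free blanks. Cycloheximide at 5 µg/mL should then protect, as might any drug that slows translation.

Only one line supports this explanation, and serum reduction increases hypoxic killing in some non-neuronal cancers. Before replacing his cells, he should therefore test both media for one, two and three days alongside normoxic controls, choosing conditions that cause definite but partial damage.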